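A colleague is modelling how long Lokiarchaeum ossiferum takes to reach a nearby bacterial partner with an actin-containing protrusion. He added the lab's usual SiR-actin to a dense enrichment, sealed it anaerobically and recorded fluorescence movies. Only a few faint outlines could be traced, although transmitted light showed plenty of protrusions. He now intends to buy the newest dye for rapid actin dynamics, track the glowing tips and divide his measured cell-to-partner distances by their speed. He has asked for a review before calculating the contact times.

A fluorescent track appears only when a probe enters the cell and binds its actin, and the track then records growth with that probe present. Both facts matter for this model.

The faint movies are what SiR-actin normally gives in Lokiarchaeum, so they do not imply that the protrusions lack actin. Buying FastAct_X for its advantages in eukaryotes would leave him with the same difficulty. The original FastAct does label these protrusions, but it also slows their growth by about half. Since time equals distance divided by speed, fluorescent tracks would roughly double every predicted contact time.

He should repeat the work as follows.

1. Order SPY650-FastAct with no X in its name. Choose a late exponential or stationary culture exceeding a million target cells per millilitre and 20% abundance.
2. Divide the culture and stain one part at 1:1,000. Seal each part anaerobically on uncoated glass, since poly-L-lysine would also lower the speed. Wait three hours or more.
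3. Keep both near 22 °C under anoxic gas and capture frames every 10–30 seconds. Use 50 ms LED exposures at 640 nm for stained cells, and phase contrast for unstained ones.
4. Establish that the protrusion signal reflects actin. Bacterial partners and unstained cells should show none. In separate aliquots, swinholide A should halt extension at about 50 ng/ml and partly dim the label at 100–250 ng/ml. Cytochalasin B is too ineffective here to substitute.
5. Align the movies on cell bodies, trace kymographs and divide each length change by its duration.
6. Calculate contact time as gap distance divided by unstained speed, stating that this assumes steady growth straight towards the partner.

He should report the stained-to-unstained speed ratio as a measure of the dye's effect. Simply doubling the stained speeds would be unsafe, because that factor rests on little evidence.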